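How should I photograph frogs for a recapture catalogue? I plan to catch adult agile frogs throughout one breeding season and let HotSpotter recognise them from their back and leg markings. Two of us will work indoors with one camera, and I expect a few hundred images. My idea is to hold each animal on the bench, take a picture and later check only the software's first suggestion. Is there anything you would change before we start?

Hold each frog underwater in a fixed pose, over a plain background. HotSpotter then puts the right animal first nearly every time. With frogs held dry, expect its first suggestion to miss roughly 5–20% of recaptures, and with frogs swimming loose, about a fifth.

Holding the frog keeps its leg markings comparable between pictures. On dry animals, however, the software often matches shadows cast by bumps in the skin, even in shade, which it does not do on submerged ones. If, as seems likely, losing those shadows is what makes water useful, shading your bench is no substitute. And if patterned backgrounds lie behind many of the dry misses, a plain bench should bring you towards the lower end of that range.

Here is a workable routine.

1. Fill a plain tray with shallow, clean water, out of direct light, and rinse the frog.
2. Have your partner hold it by the ankles, back upwards, with fingers clear of the markings.
3. Submerge it briefly, gently drawing the hind legs back to the same position every time.
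4. Shoot square to the back, without flash.
5. Adjust exposure for skin tone, turn all images the same way and select the whole body and legs for matching.

To see whether one suggestion is enough, query verified recaptures against a few hundred images containing one true match for each. The false rejection rate at rank k, as a percentage, is 100 × true matches ranked worse than k / true pairs queried. Work it out for k = 1, 10 and 20, and use the shortest list whose miss rate you can accept.

Your bench plan would do if you were willing to inspect ten to twenty candidates per picture. Since you want to check just one and have a partner, hold the frogs underwater.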